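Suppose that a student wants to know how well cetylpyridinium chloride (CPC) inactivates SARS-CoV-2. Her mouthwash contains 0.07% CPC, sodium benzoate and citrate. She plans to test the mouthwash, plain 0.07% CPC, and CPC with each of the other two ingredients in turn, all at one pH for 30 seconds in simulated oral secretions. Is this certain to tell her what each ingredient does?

Her design will establish what CPC can do by itself, and it is the right way to find an ingredient that interferes. Benzoate is such an ingredient: it weakens CPC against this virus in vitro. She should expect more than 5 log10 of inactivation from plain CPC, whereas a mouthwash preserved with benzoate may manage only about 3. Testing the bottle alone could therefore understate the active a hundredfold or more, measured in surviving virus.

The design does not automatically clear an ingredient, however. When CPC leaves no detectable virus both with and without an additive, a modest loss of potency can lie hidden below the detection limit. Such a pair must be repeated at a greater dilution or a shorter contact time, so that there are survivors to compare. Nor does a loss with benzoate prove that it causes the mouthwash's entire deficit.

She should proceed, run the benzoate comparison first, and quote the plain solution's result as the potency of CPC.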